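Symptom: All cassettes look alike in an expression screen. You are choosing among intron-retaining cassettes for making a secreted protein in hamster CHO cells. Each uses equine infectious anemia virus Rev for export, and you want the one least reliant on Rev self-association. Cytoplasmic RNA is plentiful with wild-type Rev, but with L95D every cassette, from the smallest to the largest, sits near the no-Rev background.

Likely cause: L95D is failing to accumulate in the nucleus. The substitution damages localization in addition to self-association, so it shuts down tolerant and dependent cassettes alike and cannot rank them.

Fix: Rebuild L95D with an SV40 nuclear localization signal in frame at its C-terminal end. This partly repairs localization while leaving multimerization severely impaired. Expect somewhat less than wild-type activity even on a tolerant cassette. Alternatively, use E109K, which reaches the nucleus unaided but self-associates enough to miss some dependence.

Confirm the fix: Do not assume that the mutants behave identically in every cell line. Check nuclear staining and co-immunoprecipitation of differently tagged copies in your CHO cells. Then measure nuclear, cytoplasmic and total RNA over several Rev doses, including short and long Rev-dependent controls. The short one should recover while the long one stays impaired. Continued failure of both points to a general defect.

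Interpretation: Call a cassette dependent only when it loses clearly more than the short control. Longer RNAs, counting retained introns, tend to be more dependent, so score each cassette separately.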